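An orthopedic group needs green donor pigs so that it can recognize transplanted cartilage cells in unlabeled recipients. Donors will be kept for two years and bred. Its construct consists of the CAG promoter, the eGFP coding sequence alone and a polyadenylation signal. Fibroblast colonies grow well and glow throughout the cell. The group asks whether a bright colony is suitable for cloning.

A grafted cell's measured intensity is its reporter signal plus tissue background. Reporter signal rises roughly with the amount of eGFP, while background does not, so stronger expression makes donor cells easier to recognize. It follows that a strong promoter is desirable unless its product harms the animal.

That concern arises in pigs when CAG drives the histone fusion H2B-eGFP. Apparently normal piglets can develop neurodegeneration at three to five months, probably because they make too much of a protein that enters chromatin. This construct, however, encodes free eGFP, with no histone attached, and pigs tolerate CAG-driven free GFP. There is no reason here to give up signal or redesign the vector.

The group should go ahead with a bright, uniform colony, confirm its transgene and karyotype, and perform nuclear transfer with routine veterinary follow-up. It should verify fluorescence in donor cartilage and set the detection threshold from unlabeled cartilage imaged at the same settings. Frozen sections preserve the fluorescence, whereas paraffin sections require anti-GFP staining.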